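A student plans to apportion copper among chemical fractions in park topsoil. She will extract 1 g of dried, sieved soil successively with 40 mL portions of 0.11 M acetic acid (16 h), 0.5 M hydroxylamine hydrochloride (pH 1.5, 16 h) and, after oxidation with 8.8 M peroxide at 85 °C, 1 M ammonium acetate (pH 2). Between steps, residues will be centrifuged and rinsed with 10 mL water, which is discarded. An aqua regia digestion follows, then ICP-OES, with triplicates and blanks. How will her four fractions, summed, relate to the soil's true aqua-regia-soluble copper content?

Let's follow a copper ion through the tube. If it is weakly held, it dissolves during the first night in acetic acid. If it sits in a reducible oxide, it leaves with the hydroxylamine. If it is bound to humus, hot peroxide frees it and acidic ammonium acetate keeps it dissolved. Otherwise it waits for aqua regia. It cannot evaporate at 85 °C, and if it readsorbs during a wait, we collect it later, which changes its label but not our sum.

Its main way out is the discarded rinse. We leave roughly 0.5 to 1 mL of each 40 mL extract in the pellet, so rinsing loses about 1 to 3% of that fraction. A brief wash in water should release little more, since copper binds soil strongly. It could also leave on fine particles, but losing a tenth would take tens of milligrams of copper-rich fines, which is unlikely with clear supernatants.

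We should expect the four fractions to sum close to the true aqua-regia-soluble content, probably a few percent low and within ordinary analytical scatter of roughly 10%. The plan is sound, and a direct digest of a separate portion would give her the recovery.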